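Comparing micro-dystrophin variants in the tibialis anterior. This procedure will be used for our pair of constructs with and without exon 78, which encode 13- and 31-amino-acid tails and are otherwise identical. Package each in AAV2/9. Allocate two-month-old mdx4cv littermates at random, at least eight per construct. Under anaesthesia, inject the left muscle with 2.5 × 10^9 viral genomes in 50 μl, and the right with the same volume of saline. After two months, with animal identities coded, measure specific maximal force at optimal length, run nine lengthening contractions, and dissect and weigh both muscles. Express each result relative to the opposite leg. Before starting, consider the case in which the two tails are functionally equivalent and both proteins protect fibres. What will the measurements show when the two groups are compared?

If the tails are equivalent, I expect any gap between groups to come from how much protein reaches how many fibres. The dose is modest, so protection may be below its ceiling and sensitive to differences between viral preparations. The opposite leg corrects for variation between mice, but cannot correct for vector potency.

How large would that problem be? A roughly twofold difference in effective dose could show up, whereas small titration errors would probably disappear within ordinary injection variability. These constructs share a capsid and differ by only 54 coding bases, so I see no particular reason for unequal packaging or transduction. Titrating them together and checking dystrophin-positive fibres and protein levels in the harvested muscles would confirm this.

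I also wonder about AAV9 reaching the saline leg. It would have to protect a substantial fraction of fibres there to flatten the ratios, which is unlikely after such a small local dose.

I therefore expect both constructs to improve the treated leg by about the same amount, with no systematic difference between groups. Treated muscles should retain more force through the nine lengthening contractions, probably the clearest benefit. Specific force should rise more modestly, and muscle mass will probably fall somewhat as dystrophic hypertrophy is reduced. The treated-to-saline ratios should thus be above one for force retention, at or above one for specific force, and at or below one for mass, with overlapping values for the two tails.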